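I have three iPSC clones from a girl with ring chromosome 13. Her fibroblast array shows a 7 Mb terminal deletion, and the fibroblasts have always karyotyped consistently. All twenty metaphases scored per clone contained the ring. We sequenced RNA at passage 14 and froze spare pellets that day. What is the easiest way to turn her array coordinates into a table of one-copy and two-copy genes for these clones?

Run SNP copy-number arrays on those pellets first, and make a separate table for each clone. Rings can shed or duplicate large segments in iPSCs despite stable fibroblasts. An altered ring often still looks like the original under banding, so twenty out of twenty cannot validate her coordinates.

For each segment, calculate copies as 2 × 2^L, where L is the log2 ratio calibrated against regions of known copy number. Enter one or two only when the estimate fits within noise, and list gains and intermediate values separately. Keep her breakpoints wherever the passage 14 DNA confirms them.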